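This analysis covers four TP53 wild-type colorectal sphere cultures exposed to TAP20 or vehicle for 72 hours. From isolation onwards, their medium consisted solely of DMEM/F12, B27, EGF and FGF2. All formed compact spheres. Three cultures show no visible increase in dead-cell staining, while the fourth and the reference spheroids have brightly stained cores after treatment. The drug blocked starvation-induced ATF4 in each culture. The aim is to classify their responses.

Negative results need repeating with and without Y-27632 when that supplement is present during dosing, because it can suppress core killing by GCN2 inhibition. These cultures never received it, so the standard comparison applies.

We will calculate core and rim dead-cell signal as integrated density − (object area × mean background) and compare drug with vehicle. Cultures showing no increase will be classified as nonresponsive under these conditions. Compact spheres need no starvation arm, and ATF4 blockade already confirms drug activity. Because findings vary between laboratories, we will verify the reference response on each plate.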